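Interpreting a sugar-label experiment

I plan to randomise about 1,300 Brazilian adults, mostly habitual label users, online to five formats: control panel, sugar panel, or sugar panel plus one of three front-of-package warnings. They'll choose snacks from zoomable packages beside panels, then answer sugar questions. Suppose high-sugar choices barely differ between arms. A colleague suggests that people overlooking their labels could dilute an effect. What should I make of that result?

The obvious reading is that these formats made little difference to snack choice in your task. Randomisation makes the arms comparable, and about 260 people per arm gives a rough 95% margin of eight or nine percentage points on a difference in a single yes-or-no choice. Several choices per person would tighten that.

Could overlooked labels be hiding a large effect? Dilution is roughly proportional to the share who miss them. If a fifth did, a ten-point effect among those who looked would still appear as eight points. Shrinking it to two would require about four-fifths to miss the label. That is unlikely when most participants habitually read labels, the panels sit beside the products, and the packages can be enlarged. Besides, getting noticed is part of a label's job, so occasional inattention belongs in the effect you are estimating.

Keep everyone in their assigned arm. Better sugar answers in the labelled arms would support the interpretation that the information was usable but did not shift choices. Do not restrict the analysis to people who noticed the label or answered correctly, because that selects different people in each arm and breaks the randomisation.

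The straightforward reading holds. Report that the sugar panel and warnings had little or no effect on high-sugar choices among these adults in this online setting, with confidence intervals showing how large a modest benefit could still be.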